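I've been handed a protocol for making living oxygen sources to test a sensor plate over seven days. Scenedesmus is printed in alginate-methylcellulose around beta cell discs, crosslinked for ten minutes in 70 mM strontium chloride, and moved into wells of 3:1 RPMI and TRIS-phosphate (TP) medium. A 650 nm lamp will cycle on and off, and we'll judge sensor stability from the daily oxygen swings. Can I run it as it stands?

Most people would ask about light damage to the beta cells, but that concern belongs to white light, and this lamp is red.

I'm less comfortable with cells being lifted out of a manufacturing bath and set down at once in a medium formulated largely for a different organism. Choosing tolerable ingredients doesn't establish that cells can withstand that handover. If they die gradually afterwards, everything looks fine at the start, and the decline gets attributed to whatever is under test.

Here that would be the sensor. Printed Scenedesmus taken straight from strontium into this blend can lose all measurable photosynthesis within about four days. The oxygen swings would shrink, and I might report that a good plate loses sensitivity in culture.

So the protocol needs one more step, a five-minute soak in TP immediately after crosslinking, which prevents this die-off. Why it works is unknown, so I won't improvise with saline. Nor will I shorten it, since thirty seconds gives little benefit.

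I'll make the TP with 0.75 g/L sodium nitrate replacing the ammonium chloride, because the beta cells go in too. To track the algae independently of the sensor, I'll read their fluorescence yield against TP-only prints on days one, four and seven. The bench sheet will now tell us to remove the strontium, submerge each whole construct in TP without delay, and wait five minutes before moving it into the blend.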